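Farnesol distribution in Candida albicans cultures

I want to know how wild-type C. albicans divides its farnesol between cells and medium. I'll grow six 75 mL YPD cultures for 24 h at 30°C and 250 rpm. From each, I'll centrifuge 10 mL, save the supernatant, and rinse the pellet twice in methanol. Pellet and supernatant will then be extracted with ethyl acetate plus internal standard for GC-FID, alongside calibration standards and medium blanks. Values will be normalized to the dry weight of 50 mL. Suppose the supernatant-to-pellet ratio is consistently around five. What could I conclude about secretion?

GC-FID reports the farnesol that reaches the final extract, so the ratio reflects the culture only if both fractions keep their farnesol until extraction. Centrifugation itself should cause modest losses through carryover or adsorption to tubes, unlikely to create a fivefold difference.

The methanol rinses are much more serious. Farnesol is a small, lipophilic alcohol that sits largely in membranes when associated with cells. It dissolves readily in methanol, which also permeabilizes those cells. Two rinses therefore amount to two extractions, and discarding them probably removes much or most of the pellet's farnesol. Internal standard added afterward cannot correct for this, and neither can medium blanks or dry-weight normalization.

The size of the loss needed is quite plausible. If cells and medium held equal amounts, removing 55 percent at each rinse would leave about 20 percent in the pellet and give a ratio of five. With 80 percent removed per rinse, a culture holding five sixths of its farnesol in the cells would give the same ratio. Uniform handling would make either artifact consistent across all six cultures.

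The result would show that farnesol is present in the medium, but not that most is secreted. The ratio is probably substantially inflated. The pellet should be extracted unwashed or after a brief cold aqueous rinse, or the methanol rinses should be analyzed and counted with it. The summed fractions should then match a whole-culture extract of equal volume. Even that corrected ratio would describe distribution at 24 hours, without distinguishing active export from passive partitioning.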